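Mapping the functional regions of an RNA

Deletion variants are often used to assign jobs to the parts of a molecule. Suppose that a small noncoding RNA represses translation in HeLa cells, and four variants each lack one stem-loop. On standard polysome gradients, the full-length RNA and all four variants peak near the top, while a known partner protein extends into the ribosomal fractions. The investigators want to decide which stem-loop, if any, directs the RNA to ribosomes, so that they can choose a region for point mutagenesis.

A gradient records only the complexes that survive lysis and centrifugation. If the full-length RNA falls off, it looks just like a variant that never bound. Its separation from its partner therefore means that these profiles cannot yet rank the stem-loops.

First establish retention of the full-length RNA. Fix cells for 10 minutes at room temperature in 0, 0.5, 1, 2 and 3% formaldehyde. Quench with 100 mM glycine, wash, and sonicate on ice in detergent buffer, which opens fixed cells while leaving polysomes detectable. After fractionation, calculate signal at 40S and heavier divided by total signal. Adopt the plateau dose, or the strongest compatible with efficient lysis, even though peaks widen. Plan on roughly 2%, well above customary doses, although that figure has narrow support and your titration must decide.

Verify that the partner tracks the RNA and that eIF3 remains concentrated at 40S. Then compare all variants at that one dose. A deletion that lowers the share marks a candidate region. Since fixation can capture bystanders, confirm it by unfixed aptamer pull-down, with an aptamer-only control, before making point mutants.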